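Can something arrive steadily and never pile up? When yeast repair a DNA break, they lay down new histones bearing an acetyl mark. Yet the mark may show no rise there, probably because enzymes erase it almost at once.

Or take a drug-treated cell releasing a signalling metabolite. The level inside can fall, possibly through export, so a search for increases misses the active molecule. Both measurements catch only what stays.

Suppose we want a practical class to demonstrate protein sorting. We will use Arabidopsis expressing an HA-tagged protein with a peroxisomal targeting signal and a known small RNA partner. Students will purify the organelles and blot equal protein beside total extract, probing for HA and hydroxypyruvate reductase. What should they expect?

They are viewing a journey through one snapshot of its destination, where short stays leave little trace. The fusion is our acetyl mark, and the peroxisome our leaking cell. They may well decide that sorting failed.

Expect enriched reductase, but a fusion that is clear in extract and faint or absent in peroxisomes, even with its own antibody. Limited evidence shows that such fusions can still deliver RNA efficiently. Perhaps the tag promotes degradation or export.

So have the class load more peroxisomal protein for the fusion than for the marker, and purify an untargeted line alongside. Given RNA in both extracts and comparable marker recovery, the demonstration of import is partner RNA appearing in peroxisomes only with the signal.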